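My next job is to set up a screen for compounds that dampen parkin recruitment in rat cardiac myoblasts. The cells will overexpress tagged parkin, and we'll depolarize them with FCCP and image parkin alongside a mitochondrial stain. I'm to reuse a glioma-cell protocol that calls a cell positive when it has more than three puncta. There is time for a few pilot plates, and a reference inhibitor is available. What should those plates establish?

They need to show that my score sees incomplete inhibition. In SH-SY5Y cells with overexpressed tagged parkin, mean counts register depolarization but can miss a partial block that intensity and area catch, presumably because a couple of large puncta fade and contract yet remain. Myoblasts may behave likewise.

I'll run at least three plates containing resting wells, FCCP wells and FCCP wells with a submaximal dose of inhibitor. Keeping large clusters in the masks, I'll extract each cell's count, summed punctum area, and mean punctum signal over mean remaining cytoplasmic signal. Empty cells have zero area and no ratio, so I'll log their frequency. I'll also watch for altered mitochondrial clustering, which might distort area and intensity.

Then I'll compare effect sizes across the three groups. If the inherited score resolves the partly inhibited wells, it stays. If nothing resolves them, I'll try new segmentation settings and later time points before screening. If puncta are few and large and only intensity and area show the difference, I'll screen on those two.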